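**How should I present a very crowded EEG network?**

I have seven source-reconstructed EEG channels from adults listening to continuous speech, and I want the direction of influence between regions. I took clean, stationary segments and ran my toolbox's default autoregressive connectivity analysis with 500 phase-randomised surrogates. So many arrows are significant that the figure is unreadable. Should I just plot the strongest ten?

**Best answer:** First check that they're real. A handful of nonlinear couplings can produce spurious arrows all over a linear model's network, and extra surrogates won't fix that.

Reanalyse the segments with partial mutual information on mixed embedding (PMIME), covering all plausible delays. If yours is much denser and the edges clash, don't trust even your top ten. Disagreement isn't proof, though: EEG coupling may be band-specific, which trips up PMIME. If it's nonlinear as well, call the network unresolved. Not every lab sees this problem, so benchmark both on matched simulations with known connections.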